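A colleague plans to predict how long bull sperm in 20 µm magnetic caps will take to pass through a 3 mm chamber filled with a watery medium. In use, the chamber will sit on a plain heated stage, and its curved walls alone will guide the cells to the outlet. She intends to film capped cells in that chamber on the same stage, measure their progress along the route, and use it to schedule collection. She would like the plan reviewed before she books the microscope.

Filming the swimmers and dividing the route length by their rate of progress is the usual first choice, and it works provided the recordings represent the conditions of use.

With magnetic caps, the condition to look at is the field. In a static 5–10 mT field from a permanent magnet, bull sperm in these caps swim about 1.6 times as fast along their paths, though their beat frequency appears the same. Someone who filmed without a magnet and then steered with one would underestimate path speed by around 40%.

Here, however, the walls do all the guiding. No field is applied during measurement or during use, so the field-free speed is the working speed. Multiplying it by 1.6 would introduce an error and bring collection too early. Filming in the actual chamber also captures whatever effect its walls have on the swimmers.

She can proceed as follows.

1. Fill the chamber with the working medium and let it reach the working temperature.
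2. Record capped cells at several places along the route, including the bends. Three seconds at 500 frames per second is a workable setting.
3. Track each cap and smooth its positions over about 0.1 seconds to suppress the wobble from individual beats.
4. Measure each cell's net advance along the route toward the outlet, and divide by the elapsed time. This avoids counting meanders as useful travel.
5. Divide 3 mm by the typical rate of advance. If the rate differs between sections, calculate a time for each section and add them.
6. Repeat the calculation for the slower and faster cells to obtain a collection window.

The plan is sound as written. She should book the microscope, record without a magnet, and schedule collection from the uncorrected measurements.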